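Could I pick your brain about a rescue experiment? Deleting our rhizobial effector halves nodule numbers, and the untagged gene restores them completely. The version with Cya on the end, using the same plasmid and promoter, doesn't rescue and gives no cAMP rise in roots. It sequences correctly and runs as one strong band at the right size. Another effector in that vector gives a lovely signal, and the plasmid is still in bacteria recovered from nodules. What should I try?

My best bet is that Cya stops this particular effector from being exported, which would explain both failures at once. I'd make two constructs next: the effector's first 100 or so residues fused to Cya, and the full-length effector with a single HA or FLAG tag. This assumes a type III substrate with Cya on its C terminus. If yours is type IV, first move Cya to the other end, whichever end it is on now. Those signals are usually C-terminal, but the orientation that works can differ between effectors, even when the fusion is abundant and intact.

Meanwhile, blot pellets and concentrated supernatants from flavonoid-induced cultures with anti-Cya. Include your working fusion, a secretion mutant and a cytoplasmic lysis marker. That should help separate these possibilities, in order of likelihood.

1. If the fusion stays in the pellet, it probably misfolds, resists unfolding or hides an export determinant. The short fusion often gets around this, and trying 50 and 150 residues as well covers uncertainty about the chaperone-binding region. If Cya is on the N terminus of a type III substrate, simply swap ends, because you have probably masked the signal.

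2. If it is secreted, it may still cross into plant cells poorly. Assay a bacterial lysate with ATP, with and without calmodulin, beside the working fusion. Normal activity points to a delivery problem, and the short fusion is again the best fix.

3. If it is secreted but the lysate is inactive, the two halves probably interfere with each other. Try a flexible glycine and serine linker of 10 to 15 residues.

Look at the effector's last few residues too. A lipidation or binding motif there could be disabled by even a small tag, in which case put the epitope in an internal loop.

The Cya fusion doesn't have to rescue. Complementation by the untagged gene, plus a cAMP rise from the short fusion that vanishes in the secretion mutant, makes a good case. If no Cya version works, try split GFP with the small GFP11 tag on the effector and GFP1-10 in hairy roots, although the signal can be faint.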